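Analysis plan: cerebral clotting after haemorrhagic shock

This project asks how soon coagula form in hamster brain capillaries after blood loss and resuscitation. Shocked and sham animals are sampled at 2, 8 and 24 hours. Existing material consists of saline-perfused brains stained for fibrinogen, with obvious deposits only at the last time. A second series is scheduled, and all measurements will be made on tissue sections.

Add unperfused shocked and sham groups at every time, with no heparin pretreatment. Perfusion leaves firmly lodged clots but probably removes loose early ones, so the existing blank sections cannot show that coagulation had yet to start.

Decapitate the added animals under deep anaesthesia. Remove and halve each brain promptly, fix it in cold 4% paraformaldehyde for about 24 hours, and cryoprotect it. Because the remaining plasma binds fibrinogen antibodies, count only distinct aggregates that also carry a platelet or fibrin-specific marker. Derive thresholds from unperfused shams with an equal delay to fixation, which allows for clotting after death.

Treat each hamster as one observation and test it against shams prepared the same way. An early rise confined to unperfused tissue points to washout. Report when coagula first appear and, separately, when they first withstand perfusion. Extend sampling earlier if 2 hours is positive.

This use of immersion rests on reasoning and has not been validated, so first pilot fixation quality and sham background.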